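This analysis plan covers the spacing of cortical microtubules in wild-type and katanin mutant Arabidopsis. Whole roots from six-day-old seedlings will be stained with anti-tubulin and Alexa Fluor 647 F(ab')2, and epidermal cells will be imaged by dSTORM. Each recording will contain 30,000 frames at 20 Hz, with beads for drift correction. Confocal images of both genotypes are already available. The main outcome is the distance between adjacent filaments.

Single-emitter fitting needs isolated blinks on a dim background, and whole roots readily violate both conditions. Their walls restrict TIRF, exposing out-of-focus label to excitation, while densely stained bundles contain simultaneous emitters. A conventional 1-10 µg/mL secondary may therefore leave nothing measurable.

Secondary concentration will be settled before genotypes are compared. With primary fixed at 1 µg/mL, pilot roots will receive 0.02, 0.04, 0.1 or 0.4 µg/mL. We anticipate selecting 0.04-0.1 µg/mL, but findings elsewhere are mixed, and the pilot will check that expectation.

For each condition, we will calculate σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²) from the point spread function's standard deviation s, pixel size a, photons per event N and background noise b in photons per pixel. We will adopt the concentration that minimizes σ while preserving filament continuity in both genotypes.

As validation, about 30 isolated, point-like clusters will be aligned and their full width at half maximum compared with 2.35σ. Spacing analysis will proceed once these agree and single microtubules appear roughly 50-60 nm wide.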